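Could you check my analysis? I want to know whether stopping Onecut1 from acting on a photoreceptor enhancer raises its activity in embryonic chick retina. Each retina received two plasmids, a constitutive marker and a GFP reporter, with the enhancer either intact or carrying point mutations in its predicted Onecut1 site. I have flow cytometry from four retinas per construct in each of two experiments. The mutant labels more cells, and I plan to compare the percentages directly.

Your direct comparison is right. Extra care is needed when a factor is blocked with a dominant-negative repressor fusion, which can lift even unrelated reporters, so that a candidate must outpace an enhancer from another cell type. Your retinas received only a marker and a reporter, so there is no fusion to produce that rise.

Calculate the GFP-positive percentage of marker-positive cells in each retina. Compare mutant with intact on the log scale, with experiment as a block, and report the fold change and its confidence interval as the effect of the mutations.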